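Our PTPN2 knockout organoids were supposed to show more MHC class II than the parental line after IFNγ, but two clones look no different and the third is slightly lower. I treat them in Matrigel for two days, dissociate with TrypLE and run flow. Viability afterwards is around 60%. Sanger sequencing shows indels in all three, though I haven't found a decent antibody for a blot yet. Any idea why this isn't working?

My first suspicion is that the IFNγ response has plateaued. PTPN2 dampens JAK/STAT1 signalling, so its loss shows best at submaximal doses, and two days of a standard dose may let the parental line catch up. Try 0, 0.01, 0.1, 1 and 10 ng/ml for 24 and 48 hours, recording median fluorescence and percent positive.

You may also be losing the strongest responders, since IFNγ can kill organoid cells and knockouts may be more sensitive. Compare viability by genotype with and without treatment. If untreated cells are also at 60%, remove the Matrigel cold, limit TrypLE to 5 to 10 minutes, and add DNase and 10 µM Y-27632. Match organoid size and gate on live singlets.

The clones might also retain functional protein. Deconvolve the Sanger traces with ICE or TIDE, or sequence amplicons, to confirm that every allele is frameshifted before or within the catalytic domain.

The quickest functional check needs no PTPN2 antibody. Pulse with IFNγ for 30 minutes, wash, and blot for phospho-STAT1 over four hours. A stronger or longer signal in the knockouts points to your dose or flow readout, and CIITA qPCR on intact organoids will bypass dissociation. If confirmed knockouts show neither change, compare a fresh knockout pool with a control-guide pool, since clonal variation could mask the effect and easily explain your slightly lower clone.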